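Artificial vesicles for studying the membrane-linking complex HOPS usually contain one or two per cent of the lipid PI3P. Offer them to a related complex, CORVET, and little happens. Supply about ten per cent, in the right lipid mixture, and it links them efficiently. A recipe sufficient for one performer can make another appear incapable.

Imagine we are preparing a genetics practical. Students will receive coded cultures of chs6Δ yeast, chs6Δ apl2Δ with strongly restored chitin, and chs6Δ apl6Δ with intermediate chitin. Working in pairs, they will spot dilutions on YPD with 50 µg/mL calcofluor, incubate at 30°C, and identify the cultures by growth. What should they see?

We are asking one setting to resolve both a large response and a small one. Wherever detection has a threshold, the small one may merge with zero. Here the intermediate strain is in CORVET's position. Expect two growth patterns from three cultures: the apl2Δ strain inhibited, and the others resistant. Students would infer that apl6Δ does nothing.

Don't copy the biochemist by adding more. YPD with 100 µg/mL can inhibit trafficking mutants that have no additional chitin, so sensitivity becomes ambiguous. Give each pair synthetic complete plates as well, with 50 µg/mL calcofluor and 70 mM potassium phosphate at pH 7.0 to prevent precipitation. These can reveal the intermediate strain, possibly by boosting chitin synthesis. Because strain background matters, try your three cultures on them, beside dye-free plates, before pouring for the class.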